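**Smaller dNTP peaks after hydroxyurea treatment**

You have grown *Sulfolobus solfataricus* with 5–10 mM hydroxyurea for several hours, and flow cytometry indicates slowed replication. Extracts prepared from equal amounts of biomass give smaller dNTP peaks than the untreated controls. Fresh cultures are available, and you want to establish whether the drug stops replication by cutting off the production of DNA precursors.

**Likely cause:** These doses can kill a large share of the culture, sometimes most of it. Dead cells retain biomass but lose nucleotides, shrinking dNTP and NTP peaks together. This can hide accumulation in the survivors.

**Procedure**

1. Consider production and consumption separately. This organism uses a class II ribonucleotide reductase, which hydroxyurea may spare, so slower replication should leave dNTPs unused. Expect depletion instead in cells dependent on a sensitive class I enzyme.
2. Repeat with several doses and times, including the gentlest treatment that slows replication. Measure viability, intact cell number and DNA content throughout.
3. Filter equal cell numbers, about 3 × 10¹⁰ per sample, and transfer them into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂.
4. Quantify all four dNTPs and all four NTPs in every extract.
5. Compare summed NTPs per intact cell with the control. This is the critical check, because falling NTPs exaggerate dNTP ratios and rising NTPs imitate depletion.
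6. If NTPs track intact cells, calculate R = (treated dNTP/ΣNTP) ÷ (control dNTP/ΣNTP) for each dNTP. If they do not, use amounts per intact cell.
7. Read the four results as a set. As a rough guide, expect R around 2–3 for dATP, dGTP and dTTP, while dCTP may drop as low as half. Mostly increased pools argue against general starvation. Several marked decreases suggest restricted supply once step 5 is accounted for. A modest fall in dCTP alone does not establish reductase inhibition, although it might affect fork speed.
8. Report absolute amounts as well, and look for a buildup of cells in early S phase, which can alter average pools.

**Caution:** These expectations rest on limited evidence, other labs' findings are mixed, and reduced consumption has not been directly shown to be the cause. Check the pattern in independent cultures of your own strain.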